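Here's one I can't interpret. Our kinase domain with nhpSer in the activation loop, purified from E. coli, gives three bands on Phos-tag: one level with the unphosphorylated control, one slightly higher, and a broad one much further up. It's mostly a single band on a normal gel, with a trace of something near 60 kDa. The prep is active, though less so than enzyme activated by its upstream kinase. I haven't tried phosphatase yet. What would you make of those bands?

My best guess is that the broad upper band is your nhpSer protein, the slightly shifted one carries an ordinary phosphate, and the bottom one is unmodified. nhpSer can be retarded much more than pSer on Phos-tag, and can spread on runs long enough to split the lower two, though position alone can't establish the assignments.

The middle band could be pSer incorporated in place of nhpSer, or autophosphorylation of protein that missed the analog. The bottom band probably has a natural amino acid at the site, either glutamine read through at the amber codon or serine left by dephosphorylation of pSer. The main alternative for the upper zone is multisite autophosphorylation, which is common for active kinases in E. coli. The 60 kDa trace is probably GroEL, and is too scarce to explain a substantial band.

Phosphatase is the experiment to do next. Treat a few micrograms with about 400 units of lambda phosphatase and 1 mM MnCl2 for an hour at 30 °C, alongside a mock reaction and your kinase-activated enzyme as a positive control. Run them under your current conditions to follow the middle band, and on a second, shorter run to keep the upper band compact for quantifying, even if the lower two merge. If it stays broad, try half your current Phos-tag concentration. Coomassie stain both gels whole.

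If the middle band collapses and the upper one stays, that supports my reading. If phosphatase makes the upper zone sharpen or drop but it remains shifted, you have nhpSer plus extra phosphates. If everything collapses, there is little nhpSer. Folded activation loops can resist phosphatase, so confirm surviving species by MS/MS. A kinase-dead nhpSer version would distinguish autophosphorylation from pSer misincorporation.

For pSer misincorporation, check that you are using the serC knockout host intended for nhpSer, and consider overexpressing SerB. For a large unmodified fraction, start with fresh transformants and check the analog supply. For autophosphorylation, coexpress lambda phosphatase or treat during purification.

The lower activity is unsurprising with partial incorporation, an imperfect mimic, or a second loop site that the upstream kinase also phosphorylates. Assay the phosphatase-treated prep too, after removing or inhibiting the phosphatase, and normalize to the resistant fraction. That tells you how much activity nhpSer itself supports.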